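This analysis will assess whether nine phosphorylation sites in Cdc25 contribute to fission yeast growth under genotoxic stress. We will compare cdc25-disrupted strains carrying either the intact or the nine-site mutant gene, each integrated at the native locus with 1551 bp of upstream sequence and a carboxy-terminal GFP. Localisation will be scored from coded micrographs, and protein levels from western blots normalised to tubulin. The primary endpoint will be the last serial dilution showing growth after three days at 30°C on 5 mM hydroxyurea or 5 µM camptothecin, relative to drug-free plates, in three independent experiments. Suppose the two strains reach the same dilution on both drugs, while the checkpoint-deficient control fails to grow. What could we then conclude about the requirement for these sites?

If I imagine this conclusion proving wrong despite good controls, I first suspect the integration. A disrupted cdc25 locus may retain homologous coding sequence, so a crossover in the wrong place could restore wild-type residues to the expressed copy. That strain would fluoresce, blot and grow normally. To erase a real phenotype, though, the exchange would have to restore the important sites and go unnoticed during strain construction. With 1551 bp of upstream homology available for integration, I don't consider that the likeliest explanation, and sequencing the expressed copy settles it.

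I also wonder whether GFP could weaken Cdc25 enough to hide the mutant's escape from inhibition, or impair the checkpoint in both strains. Both carry the same tag, and both grow where the checkpoint-deficient control cannot, so neither has a gross checkpoint failure. Because Cdc25 is essential and its activity sets cell size at division, a substantially weakened fusion should give elongated cells in the untreated micrographs. Without that sign, I would not blame the tag.

Then I ask what a spot can resolve. It records colony formation over three days, so a difference smaller than one dilution step, typically fivefold or tenfold, could be missed. Cells can also restrain Cdc2 through Mik1 and Wee1 when Cdc25 regulation is impaired. That limits what I can say about mechanism, but growth supported by a backup pathway is still growth without these sites.

I would therefore conclude that the nine sites are not required for growth on 5 mM hydroxyurea or 5 µM camptothecin at 30°C, in this background and at this assay's resolution. The failed control shows that the plates really did demand a checkpoint. The sites could still influence Cdc25 localisation, stability or the timing of arrest, so differences in the micrographs or blots would be fully compatible with equal growth.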